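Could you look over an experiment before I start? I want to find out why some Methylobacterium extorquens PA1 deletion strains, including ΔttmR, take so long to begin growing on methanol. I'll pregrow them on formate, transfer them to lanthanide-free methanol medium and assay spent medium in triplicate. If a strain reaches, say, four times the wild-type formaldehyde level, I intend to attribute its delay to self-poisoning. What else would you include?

Include the pellets and a viability measurement, because your rule will misdiagnose ΔttmR. After this transfer it reaches several times the wild-type external level, but its internal formaldehyde is normal and it stays alive. ΔefgA looks similar from outside, yet has about twice the internal peak and loses viability, which makes it a useful control.

Start every strain, including wild type, at an OD600 of 0.2. At intervals through the lag, plate dilutions and spin down 5 mL, keeping the supernatant for your planned assay. Bead-beat each pellet in a small, known volume of Tris-buffered saline, cooling between rounds. Clear the lysate and measure its formaldehyde with Purpald against matching standards.

Multiply the lysate concentration by the buffer volume and divide by the total volume of the pelleted cells. Check recovery with one spiked lysate, and estimate carryover by multiplying leftover medium volume by its concentration.

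Pursue poisoning in strains whose internal pool exceeds wild type's as their colony counts drop. Where both stay normal throughout, look for another cause of the delay.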